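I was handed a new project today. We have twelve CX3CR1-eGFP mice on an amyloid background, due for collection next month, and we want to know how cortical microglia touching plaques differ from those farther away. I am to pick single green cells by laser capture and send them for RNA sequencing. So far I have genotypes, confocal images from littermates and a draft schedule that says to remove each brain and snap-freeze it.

I need visible cells and intact RNA from the same section. Snap-freezing alone will probably leave the eGFP faint. My instinct is to add paraformaldehyde, but that costs RNA yield and quality. Sucrose without fixative should satisfy both needs, and it must go in before freezing, so the schedule changes now.

I will perfuse 20 ml of PBS followed by 20 ml of 20% sucrose in PBS, then refrigerate each brain overnight in 30% sucrose. Freezing is in isopentane at −40 °C, and storage is at −80 °C.

My 8-µm sections will go from the freezer into 70% ethanol for a minute. Plaques get one minute of 0.165% thiazine red in 75% ethanol and three 15-second rinses in 75% ethanol. Next come 95%, 100% and 100% ethanol for a minute each, two five-minute xylenes and at least an hour under vacuum. I then have three hours to capture, working towards 400 cells per sample.

This comes from one laboratory, so I will first check a dried slide for visible cells and an RNA integrity number above 8.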